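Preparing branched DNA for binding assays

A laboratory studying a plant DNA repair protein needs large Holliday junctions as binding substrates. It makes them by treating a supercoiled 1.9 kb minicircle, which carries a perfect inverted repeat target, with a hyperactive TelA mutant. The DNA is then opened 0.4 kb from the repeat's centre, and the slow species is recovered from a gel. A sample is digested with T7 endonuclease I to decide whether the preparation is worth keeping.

Junctions produced in this way are cleaved mostly into separate arms, even during a short, routine digest. The pattern looks as though the nuclease had severed all four strands. An acceptance rule requiring strong conventional two-arm products would therefore discard good material.

To set a suitable rule, call the distances from the repeat's centre to the DNA ends a and b. Expect the principal bands at those lengths, here 1.5 kb and a fainter 0.4 kb. Allow for lesser bands at a + b, 2a and 2b, here 1.9, 3.0 and 0.8 kb.

Two controls make the rule meaningful. The purified material should lack free arms before nuclease is added, since normal telomere resolution also generates them. Unreacted linear minicircle should survive the nuclease. With both conditions met, conversion into arms is consistent with a genuine junction.

Redesigning the repeat with an asymmetric centre is an unreliable remedy, as one such site can give either product pattern. These expectations rest on qualitative work with one resolvase system. Titrate the enzyme to examine possible overdigestion, and do not extend the rule to other nucleases.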